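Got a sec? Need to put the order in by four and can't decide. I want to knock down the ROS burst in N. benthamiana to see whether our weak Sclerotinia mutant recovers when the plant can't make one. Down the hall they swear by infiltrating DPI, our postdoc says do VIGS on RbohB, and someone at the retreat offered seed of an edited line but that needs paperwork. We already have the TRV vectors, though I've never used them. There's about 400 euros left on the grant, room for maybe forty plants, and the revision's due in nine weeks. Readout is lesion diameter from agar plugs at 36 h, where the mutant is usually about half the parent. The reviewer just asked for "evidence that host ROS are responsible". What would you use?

I'd use VIGS on RbohB. DPI also inhibits the fungus's own NADPH oxidases, which Sclerotinia needs for virulence, so the result would be hard to interpret. The edited line is cleaner, but only worth switching to if homozygous seed can arrive within two weeks.

Sow today. Order primers for a roughly 300 bp fragment (check it with the SGN VIGS tool), qPCR primers outside that fragment, DAB, and luminol, peroxidase and flg22 if you can't borrow them. A ready-made construct from another lab would save the cloning.

Clone while the seedlings grow, infiltrate at about three weeks with TRV1 and TRV2 cultures mixed equally at OD600 0.5, and keep the plants near 22°C. Inoculate upper leaves three weeks later. Run two batches a week apart, each with nine RbohB plants, nine TRV-GFP controls and two PDS plants, whose bleaching shows when and where silencing works. That finishes around week eight.

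Put mutant and parent on opposite halves of each leaf, and test whether their lesion ratio rises in silenced plants, since the parent may change too. Confirm the lost burst with flg22 on leaf discs and DAB staining at infection sites.

If silencing fails, infiltrate catalase, with a boiled enzyme control, as a quick fallback. DPI could serve as supporting evidence only.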